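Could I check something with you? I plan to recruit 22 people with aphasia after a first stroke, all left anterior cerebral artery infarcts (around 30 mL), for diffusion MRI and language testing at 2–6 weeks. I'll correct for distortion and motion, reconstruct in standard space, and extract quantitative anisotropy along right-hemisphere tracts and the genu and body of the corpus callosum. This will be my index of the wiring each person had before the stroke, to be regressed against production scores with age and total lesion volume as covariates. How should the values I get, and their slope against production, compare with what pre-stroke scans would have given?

I'd expect your callosal values to be lower than they were before the stroke, and their slope against production probably to be more positive than the pre-stroke one. Right-hemisphere tracts with few callosal fibres should be much closer to their original values.

What bothers me is the territory. The anterior cerebral artery supplies the genu and much of the body of the callosum, so in some patients you'll be measuring the infarct itself. Even where the callosum is spared, a 30 mL medial frontal infarct will cut axons that cross there. Wallerian degeneration is under way by 2–6 weeks and can follow those fibres into right frontal white matter. Distortion correction and standard-space reconstruction won't undo that loss.

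Would it just shift everyone down equally? I doubt it. People with more damage around the left supplementary motor area should tend to have both poorer production and more callosal degeneration. That could create a positive slope even if their original wiring had no bearing on language. Total lesion volume won't remove it, because equally sized infarcts can hit quite different fibres.

I'd treat the callosal values as measures of post-stroke integrity, map each lesion's callosal overlap and disconnection, and account for days since stroke. For a pre-stroke proxy, use right-sided association tracts such as the arcuate, avoiding callosal crossings, and compare them with matched controls.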